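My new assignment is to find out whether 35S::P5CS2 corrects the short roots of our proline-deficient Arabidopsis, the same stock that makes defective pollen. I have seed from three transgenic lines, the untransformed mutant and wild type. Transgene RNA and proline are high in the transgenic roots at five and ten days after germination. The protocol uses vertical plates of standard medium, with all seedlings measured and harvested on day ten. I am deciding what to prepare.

I know that 35S-driven P5CS can lose expression around flowering, and that mild salt watering can restore floral proline when it does. That would matter if I were scoring pollen. My experiment ends on day ten, though, and the roots have high expression and proline at that age. Adding salt would only complicate root growth. I'll pour standard plates, grow the genotypes side by side on several replicates, and measure primary roots from coded scans. Then I'll compare each line with the mutant and wild type, using the harvested roots to confirm proline levels.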